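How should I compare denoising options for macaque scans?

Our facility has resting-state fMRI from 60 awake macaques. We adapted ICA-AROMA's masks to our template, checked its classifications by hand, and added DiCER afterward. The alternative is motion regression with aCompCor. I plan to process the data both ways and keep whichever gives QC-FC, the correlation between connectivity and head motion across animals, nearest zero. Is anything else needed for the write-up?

Yes, you need to run the ICA pipeline about ten times. ICA has a random start, so the components removed change between runs. DiCER then works on different residuals and amplifies the discrepancy. Pooling subjects does not eliminate it. Even with a hundred or so humans, allow for mean QC-FC spanning about a tenth, possibly crossing zero. The evidence is thin and comes from human single-band scans, so measure the spread in your animals as follows.

1. Freeze the animal list, minimal preprocessing, atlas and DiCER settings.
2. Give each animal about ten ICA-AROMA runs with different logged seeds. Check that the components really differ, because caching or a default seed can produce copies.
3. Take every repetition through tissue regression, DiCER, filtering and connectivity, estimating tissue signals and DiCER regressors afresh.
4. Calculate QC-FC for each cohort repetition without averaging matrices across runs. Keep the signed mean and the median absolute value, since opposite signs cancel.
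5. Report both summaries' mean, minimum and maximum. For K runs with standard deviation s, add runs until s/√K is small against the gap between pipelines. Anyone running it once still faces the whole range.
6. Run aCompCor once, as it is deterministic. If it lands within your range, say that the ranking depends on the run. For sampling uncertainty, bootstrap the run-averaged difference, using the same resampled animals for both pipelines.
7. In every repetition, check the rank correlation of QC-FC with inter-regional distance, plus a measure of preserved signal, such as the contrast of known networks.
8. Try one to five DiCER iterations. More can tighten QC-FC while harming distance dependence, stability and behavioral prediction.
9. Redo any downstream analysis on each repetition.

Locking the seed would just reproduce one arbitrary answer, and bootstrapping animals from a single run would not show how much reruns disagree.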